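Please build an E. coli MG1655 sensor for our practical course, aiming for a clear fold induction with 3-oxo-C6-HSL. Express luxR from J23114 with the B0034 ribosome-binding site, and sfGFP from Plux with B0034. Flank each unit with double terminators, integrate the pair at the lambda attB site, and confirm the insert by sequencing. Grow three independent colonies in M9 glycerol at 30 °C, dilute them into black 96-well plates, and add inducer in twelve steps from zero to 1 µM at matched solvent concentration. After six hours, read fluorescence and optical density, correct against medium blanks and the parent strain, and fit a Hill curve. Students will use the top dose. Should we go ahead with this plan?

My first question is whether a weak promoter on a single chromosomal copy will make enough LuxR. J23114 is modest, but B0034 gives strong translation, and there is only one target promoter to occupy. Low LuxR could move the midpoint upward or lower the plateau. However, LuxR normally responds to its cognate signal in the nanomolar range, so I expect 1 µM to be at or near saturation. A stronger promoter might also raise the background, with no assured gain in fold induction.

Single-copy output will be dimmer than a plasmid's, but induced sfGFP should stand well clear of the background in M9 and black plates. The uninduced wells could sit close to the parent strain's autofluorescence, making the exact ratio noisy. That would limit the precision of the number while leaving students an obvious difference, and the planned parent and blank measurements will show whether it happens.

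I see little reason to expect troublesome leak. The double terminators limit readthrough from the chromosome and between the units, and MG1655 makes no acyl-homoserine lactone. It does have the related receptor SdiA, but any contribution at Plux is likely to be small beside LuxR's and would not spoil the demonstration. The inducer's lactone ring opens under alkaline conditions, which is a minor concern over six hours in buffered, near-neutral medium.

Growth in glycerol at 30 °C is slow, yet six hours should allow a few doublings and ample time for sfGFP to mature. That temperature also suits LuxR folding. Matched solvent and density correction cover the likely dose-related artefacts, while sequencing and three colonies guard against an odd clone. The titration itself will show whether the students' dose lies on the plateau.

I would go ahead with the plan as written.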